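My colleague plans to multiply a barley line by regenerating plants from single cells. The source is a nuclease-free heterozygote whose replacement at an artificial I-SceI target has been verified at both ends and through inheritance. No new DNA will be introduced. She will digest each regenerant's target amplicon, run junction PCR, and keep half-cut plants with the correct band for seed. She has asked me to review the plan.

A half-cut amplicon and a junction band do not, by themselves, show that the junction sits at the target or will be inherited. This matters in primary barley transformants cut by I-SceI at a homozygous artificial target that shares its promoter with the donor. There, plants with that pattern usually fail to transmit targeting. Recombined donor can land elsewhere, and some junctions never appear in offspring, so digestion-resistant plants are advanced first.

Her plants have a different history. Each will come from one cell of a heterozygote whose replacement is already known to be correctly placed and heritable. That cell supplies the allele to the whole plant, including the tissues that form gametes. With no nuclease and no fresh donor, there is no new targeting event to establish.

Half cutting is therefore just what her plants should show, with one original allele and one replaced allele. Selecting for resistance would pass over the faithful copies. I would approve the plan as written, with the usual digest control, and keep the half-cut, junction-positive plants.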